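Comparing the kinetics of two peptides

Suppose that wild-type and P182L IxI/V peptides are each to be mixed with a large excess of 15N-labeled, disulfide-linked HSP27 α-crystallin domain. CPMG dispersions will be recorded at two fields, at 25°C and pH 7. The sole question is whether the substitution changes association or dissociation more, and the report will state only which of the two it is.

The customary two-state fit, with one R2 for free and bound protein, is adequate for this question. It causes trouble when an absolute affinity is wanted, because for this domain it returns a Kd about ten times the titration value even while giving correct shift differences. Such work calls for checking against a titration and, where a mismatch accompanies persistently weak peaks, fixing the bound population and floating bound R2.

Here the result is a relative statement. For these two peptides, the on rate differs more than the off rate under either treatment, so the additional constraint would leave the answer unchanged. The ordinary procedure applies.

1. Prepare matched samples, and measure the total site concentration P and total peptide concentration L in each.
2. Convert peak intensities to effective relaxation rates with R2,eff = −ln(I/I0)/T, where T is the constant relaxation delay and I0 is the reference intensity. Estimate errors from repeated pulsing frequencies.
3. For each peptide, fit the dispersing residues at both fields together. Share the exchange rate kex and bound fraction pB, give each residue its own shift difference, and keep free and bound R2 equal.
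4. Calculate koff = (1 − pB)kex and kon = pB·kex/(L − pB·P).
5. Form the mutant-to-wild-type ratio of each rate constant, and propagate the fitting and concentration errors.
6. Compare the absolute logarithms of the two ratios, so that increases and decreases count alike.

The individual constants serve only as intermediate quantities in this calculation, and the report makes no claim about their absolute size. Use the equal-R2 fit for both peptides, and name the step with the larger fold change.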